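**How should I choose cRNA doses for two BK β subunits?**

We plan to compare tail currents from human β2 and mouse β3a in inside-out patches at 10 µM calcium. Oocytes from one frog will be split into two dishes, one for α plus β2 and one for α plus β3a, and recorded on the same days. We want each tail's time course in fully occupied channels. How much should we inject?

**Best answer**

Variation between frogs is the usual worry, but your oocytes all come from one animal.

Two subunits that need the same partner might also give you pause. When rivals share a limited supply, one can nearly vanish from the result despite working well alone. Coinjected at equal molarity, your pair gives essentially β2-like currents, for unknown reasons, so mixing experiments need a 4- to 24-fold β3a excess and a fitted correction.

That requires both subunits in one cell, however. Yours are in different dishes, so β3a has its oocyte's α subunits to itself, and alone it works at low doses.

Use the ordinary approach. Keep α constant and give each group the same saturating molar dose of its β cRNA. Confirm full occupancy as you normally would, by looking for an exponent near four in the time course of trypsin digestion, and compare the undigested tails directly.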